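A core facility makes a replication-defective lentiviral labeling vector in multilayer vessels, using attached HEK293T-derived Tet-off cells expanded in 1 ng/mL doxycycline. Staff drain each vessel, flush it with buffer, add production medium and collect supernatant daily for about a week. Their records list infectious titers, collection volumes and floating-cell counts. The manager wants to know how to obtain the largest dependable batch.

A week's yield is the sum of many harvests, so it depends on how long the cells stay attached and productive.

Question 1: Which step should change?

Answer: The flush should go. It tends to reduce totals and widen their spread, probably by weakening attachment. Staff should empty the vessel gently and at once refill it slowly with warm, drug-free complete medium at 0.16–0.24 mL/cm². They should discard and replace that at 24 hours, then harvest daily from 48 hours.

Question 2: Why will leftover doxycycline not prevent induction?

Answer: The fraction remaining is retained volume / (retained volume + fresh volume). With 15 mL retained and 1,485 mL added, only 1% remains in the medium, and the next feed dilutes that again.

Question 3: How should the manager judge the change?

Answer: She should compare replicate flushed and unflushed vessels using the sum of (titer × harvest volume) / growth area, alongside detachment. Early titers can mislead, since washed cultures may surge and then fade. The supporting evidence is thin, so her own comparison must establish the gain.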